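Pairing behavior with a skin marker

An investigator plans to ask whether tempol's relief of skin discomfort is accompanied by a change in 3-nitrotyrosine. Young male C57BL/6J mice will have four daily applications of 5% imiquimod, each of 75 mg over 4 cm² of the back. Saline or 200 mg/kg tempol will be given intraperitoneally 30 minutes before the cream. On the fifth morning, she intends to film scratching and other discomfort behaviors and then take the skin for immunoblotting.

The two readouts need separate schedules. Daily tempol reduces discomfort behaviors and macrophage influx, but its effect on the 3-nitrotyrosine blot is short-lived. The signal declines within 30 minutes of a dose and has returned to the diseased level at 24 hours. Fifth-morning samples could thus suggest, wrongly, that tempol eases discomfort without ever changing the marker.

Keep the filming as planned, and treat a parallel cohort for tissue. Euthanize those mice about 30 minutes after their fourth injection. Their saline controls must share both that interval and the time since the preceding cream application. Dose the animals one by one at the pace of dissection, and snap-freeze each piece of skin on removal. Quantify the full lane against GAPDH. Skin from the filmed tempol and saline mice can supply a 24-hour comparison if duration is of interest.

Relate the outcomes at the level of treatment groups, stating when each was measured. If both fall, conclude that the regimen reduces discomfort and lowers the skin blot signal half an hour after dosing.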